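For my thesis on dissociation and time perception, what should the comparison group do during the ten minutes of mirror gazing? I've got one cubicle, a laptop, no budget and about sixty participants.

I'd have them read a neutral factual article on the laptop, such as popular art history, for ten minutes in the same chair and lighting. It keeps them seated and looking ahead while mentally active. Avoid nature videos, fixation dots or just waiting, which can induce dissociation themselves when someone is alone in dim light, hiding the mirror's effect.

Reading isn't guaranteed to be inert, so pilot it on five or six people, rating depersonalization and derealization separately from absorption before and after. Absorption may well rise, but if detachment climbs, switch to easy puzzles with more light. A video of someone talking is an option if you need to control for viewing a face, but check it the same way, since it is still passive watching.

Randomize thirty per group, which only detects large effects, or run both conditions on separate days if people will return. Hide all clocks, including the laptop's, and run a short timing task immediately afterwards, since filled intervals themselves alter duration estimates and dissociation fades quickly.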